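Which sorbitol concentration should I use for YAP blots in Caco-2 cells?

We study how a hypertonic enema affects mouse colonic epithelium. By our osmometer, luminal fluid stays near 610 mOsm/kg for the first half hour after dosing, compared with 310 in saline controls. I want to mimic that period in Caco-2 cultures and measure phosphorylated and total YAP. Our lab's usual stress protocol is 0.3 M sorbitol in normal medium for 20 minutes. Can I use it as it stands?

Go ahead with 0.3 M for 20 minutes. The sorbitol to add, in mM, approximately equals the tissue's rise in mOsm/kg, and yours is 610 minus 310, or 300.

A standard dose causes trouble when it stands in for a much gentler disturbance. Colon regenerating after DSS colitis, for instance, gains only about 100 mOsm/kg. The matching 0.1 M sorbitol lowers YAP phosphorylation through OXSR1, apparently without NLK, and raises target gene expression, while 0.2 M or more raises phosphorylation. There, the usual protocol would give the wrong sign. Your readings put the tissue itself in the strong range, so the strong response is the one you should model.

1. Dissolve sorbitol to 1 M in your normal medium, and grow all wells to the same density, because crowding also changes YAP phosphorylation.

2. Add 857 µL of stock to each well containing 2 mL, giving 0.3 M. Add 857 µL of plain medium to the controls.

3. Lyse after 20 minutes in cold buffer with phosphatase and protease inhibitors. This falls within the period you measured in the mice.

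4. Blot for phospho-S127 and phospho-S381, and divide each by total YAP. Expect the ratios to rise as LATS is activated.

5. If you also want to describe YAP's output, measure CTGF and CYR61 transcripts. At this intensity NLK can send YAP into the nucleus briefly despite the inhibitory phosphorylation, so nuclear staining would not contradict your blot.

Findings on osmotic control of YAP vary between labs and may not carry over to every line, so confirm the direction in independent Caco-2 cultures. If you later study the hours when the enema has been diluted, measure the fluid again and reset the dose. For the first half hour, your protocol already fits.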